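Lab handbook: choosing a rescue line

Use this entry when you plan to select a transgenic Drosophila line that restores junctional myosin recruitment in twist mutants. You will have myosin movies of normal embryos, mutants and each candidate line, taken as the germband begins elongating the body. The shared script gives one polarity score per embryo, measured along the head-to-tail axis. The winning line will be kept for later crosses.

1. Do not rank lines by the script's score. It is amplitude × cos(2 × misalignment), and alignment differences exaggerate the early germband's gap between normal and twist embryos. If candidates behave similarly, one that only straightens polarity could win.
2. Match labels and imaging, and synchronise to extension onset, so that brightness and stage are comparable.
3. Discard pixels within 2 pixels of each cell corner, where junctions meet. Unstretch cells computationally, because elongation can bias amplitude.
4. Extract amplitude and angle from the period-2 Fourier component of each perimeter's intensity. Work cell by cell, because differing orientations cancel when pooled.
5. Plot amplitude, absolute misalignment and amplitude's rate from 1 minute before to 1 minute after each frame, with embryos as replicates. The rate matters because normal embryos briefly gain amplitude slightly faster.
6. Examine normal and mutant controls first. Laboratories report different outcomes, so establish which defect yours show.
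7. If only alignment differs, describe any recovery as restored alignment. If amplitude or rate differs, measure myosin density on back-to-belly junctions and keep the line that best restores it.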